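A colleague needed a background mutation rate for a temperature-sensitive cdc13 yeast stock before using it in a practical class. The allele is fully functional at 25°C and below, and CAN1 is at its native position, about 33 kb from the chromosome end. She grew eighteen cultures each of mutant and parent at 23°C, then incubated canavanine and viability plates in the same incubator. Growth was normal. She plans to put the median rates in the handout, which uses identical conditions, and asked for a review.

The detail that matters is the 23°C incubator, which keeps this allele fully permissive from inoculation to counting. At a semi-permissive temperature, a reporter in this position would deserve attention however well the strain grew. Partial uncapping lets a minority of cells expose hypermutable single-stranded DNA for 70 kb or more, and their descendants can raise the local mutation rate severalfold. Her cells kept their telomeres capped throughout, as will those in the class, so that source of mutations is absent.

Her routine analysis is therefore appropriate. For each culture, she should divide the number of resistant cells by the final viable cell number N, allowing for dilutions, to obtain the frequency f. She should then solve μ = f/ln(Nμ) and give each strain's median rate with a 95% confidence interval. A rate close to the parent's is the reasonable expectation.

There is no need to move the reporter or test for single-stranded DNA. The handout can go ahead, with the growth temperature stated beside the rates.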